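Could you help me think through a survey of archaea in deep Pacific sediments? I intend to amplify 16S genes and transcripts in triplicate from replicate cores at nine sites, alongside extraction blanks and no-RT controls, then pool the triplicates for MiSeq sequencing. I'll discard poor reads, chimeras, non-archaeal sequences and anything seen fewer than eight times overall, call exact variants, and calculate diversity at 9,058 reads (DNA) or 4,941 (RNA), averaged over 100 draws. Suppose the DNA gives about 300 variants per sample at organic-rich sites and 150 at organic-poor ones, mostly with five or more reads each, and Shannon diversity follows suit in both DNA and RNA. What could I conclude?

The comparison depends on whether several thousand reads capture most of the archaeal variants in a sample. If they didn't, richness would largely reflect how deeply you sequenced, and you would expect a long tail of variants seen only once or twice.

Your numbers look quite different. At 9,058 reads, 300 variants average about 30 reads each and 150 average about 60, and most have at least five. A variant making up just 0.05% of the amplicons has roughly a 99% chance of being drawn at that depth. Your eight-read filter does trim the rarest sequences, but it applies across the whole dataset, so retained variants could still appear as ones and twos in individual samples if you were badly undersampling. More reads would add some rare variants, with little prospect of closing a twofold gap.

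You are also comparing sites at equal depth within each dataset. Shannon diversity is governed mainly by the commoner variants and is stable at these read counts, so its agreement supports the richness result, including in the shallower RNA data.

You could conclude that, across these nine sites, organic-rich sediments hold more diverse archaeal communities than organic-poor ones, with about twice as many detectable 16S variants per sample. The RNA shows that this association with organic content extends to the ribosome-containing, potentially active part of the community.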